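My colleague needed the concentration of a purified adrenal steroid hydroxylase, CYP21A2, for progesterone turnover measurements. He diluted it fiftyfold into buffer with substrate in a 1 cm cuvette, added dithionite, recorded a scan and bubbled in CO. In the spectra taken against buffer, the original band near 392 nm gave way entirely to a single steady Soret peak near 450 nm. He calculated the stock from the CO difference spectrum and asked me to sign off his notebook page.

His approach is sound. CO difference measurements read low when some enzyme stays ferric and cannot bind CO, as happens with CYP11B1 after dithionite treatment even at saturating substrate. Here the enzyme is CYP21A2, and his absolute spectra show that the ferric band disappeared and a stable CO complex replaced it. There is no unreduced fraction to recover, so neither an additive nor a second assay is needed. I approved the usual calculation, stock µM = (ΔA450 − ΔA490) × 50 / 0.091, and he can proceed with the kinetics.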